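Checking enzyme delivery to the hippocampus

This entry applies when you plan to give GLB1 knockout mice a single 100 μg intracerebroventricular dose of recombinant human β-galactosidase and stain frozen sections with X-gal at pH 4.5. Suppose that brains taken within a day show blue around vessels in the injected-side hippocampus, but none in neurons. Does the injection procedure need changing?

This pattern does not show that the injection failed. Successful delivery gives staining around vessel-like structures at 3 and 24 hours, with hippocampal neurons staining at 48 hours. The evidence for that schedule is visual, without quantification, so confirm it locally. Take two or three dosed knockouts at each of 24 and 48 hours. Stain them together with a neuronal marker, adding wild-type and untreated knockout controls. Leave the injection procedure alone for now, and schedule the cohort for 48 hours unless this check points to another time.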